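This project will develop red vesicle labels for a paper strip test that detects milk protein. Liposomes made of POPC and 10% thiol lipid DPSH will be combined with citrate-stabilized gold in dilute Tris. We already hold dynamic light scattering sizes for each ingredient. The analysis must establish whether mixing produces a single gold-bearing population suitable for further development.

Vesicle zeta potential will be assessed first, since DPSH's anionic phosphate repels citrate gold and prevents the contact that thiol bonding needs. Negative batches will be reformulated with about 25% cationic DOTAP by mass, and only positive batches will receive gold. Acceptance will require a Z-average gain of roughly two gold diameters, polydispersity around 0.2 or lower, no additional peaks, a red-shifted plasmon band and a reduced zeta potential. These criteria are provisional for POPC. A control lacking thiol will show how much binding DOTAP produces alone.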